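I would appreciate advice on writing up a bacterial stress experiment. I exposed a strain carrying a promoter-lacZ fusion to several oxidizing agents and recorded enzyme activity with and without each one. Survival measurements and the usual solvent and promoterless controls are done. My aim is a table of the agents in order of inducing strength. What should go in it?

A quick table of activity ratios could put your strongest inducer at the bottom. Oxidants can disable β-galactosidase itself, some more than others, while all your controls look normal.

Order the table by transcript induction, measured by quantitative RT-PCR against a stable reference. Then test every agent, at your dose and exposure time, on extract already containing the enzyme and on cells with an unregulated fusion. Mild doses may pass. List the activity ratios alongside, marking them reliable only where the extract loses no activity and the cells lose none relative to lacZ mRNA.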